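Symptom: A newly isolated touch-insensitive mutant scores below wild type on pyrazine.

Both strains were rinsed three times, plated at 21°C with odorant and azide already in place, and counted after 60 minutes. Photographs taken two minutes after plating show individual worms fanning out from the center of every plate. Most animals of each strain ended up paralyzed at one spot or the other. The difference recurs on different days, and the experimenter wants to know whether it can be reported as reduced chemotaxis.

Likely explanation: The mutant really does perform worse on pyrazine under these conditions.

What to rule out: A touch-insensitive strain can be handicapped by the rinse. Washed mec-4 animals stay in clumps for about a quarter of an hour and miss the freshest part of the gradient. When that happens, every strain must be allowed to separate before odorant is applied, because dropping worms at the origin from the count cannot restore lost exposure. Here the photographs show that both strains separated promptly, so no added wait is needed.

Action: Keep the existing schedule and data. Using equal counting areas, compute (odor − control) / (odor + control) for each plate, and report the fraction trapped alongside it. Confirm that plates with solvent on both sides give an index near zero. If they do, report the reduction at the concentration tested, and run several dilutions to learn how far it extends. Watch any further mutant just after rinsing, since this one's behavior does not predict how others will disperse.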